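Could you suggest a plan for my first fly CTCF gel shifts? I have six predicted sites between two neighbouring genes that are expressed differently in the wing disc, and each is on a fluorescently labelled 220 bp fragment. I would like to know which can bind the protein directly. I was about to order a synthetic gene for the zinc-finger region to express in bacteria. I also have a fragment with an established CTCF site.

Change the order to cover the entire coding sequence, and fuse it to GST. The finger region can overlook real fly CTCF sites, so it would not let you rule out any of your six. Despite its size, about 120 kDa, the full-length fusion can be purified in active form from E. coli. Check that yours is intact, and induce at a lower temperature if it degrades.

Begin with 0.2 µg per reaction in PBS (pH 7.4) plus 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Allow 15 minutes at room temperature, then separate on 3.5% native polyacrylamide in TAE for three hours at 4°C and 12 V/cm.

Run your established site, unrelated DNA and a GST-only lane alongside. Accept shifts when those controls behave. Before dismissing a candidate, show that it remains free over a range of full-length protein amounts that shifts your established site. To learn which sites are occupied in wing discs, follow up with chromatin immunoprecipitation.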